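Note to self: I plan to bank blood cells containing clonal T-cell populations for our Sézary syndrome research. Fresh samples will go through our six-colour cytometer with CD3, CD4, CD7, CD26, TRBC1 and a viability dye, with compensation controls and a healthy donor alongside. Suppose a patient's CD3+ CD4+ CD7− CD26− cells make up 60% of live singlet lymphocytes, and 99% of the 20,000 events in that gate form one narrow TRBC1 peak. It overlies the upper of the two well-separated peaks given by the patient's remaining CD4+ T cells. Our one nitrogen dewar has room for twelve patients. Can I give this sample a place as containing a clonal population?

Each αβ T cell uses one of two β-chain constant regions, and its descendants keep that choice. A polyclonal population therefore splits into substantial TRBC1-positive and TRBC1-negative fractions, whereas a clone gives one peak. Here 99% of 20,000 events fall in one peak, far beyond sampling error, so the issue is whether preparation, staining or gating could have produced that uniformity.

Cells can be lost during preparation, but lysis and washing do not select between constant regions. Dead cells can bind antibody nonspecifically, and doublets can make a negative cell appear positive, but the sample is fresh and both are gated out. At staining, an antibody fault could collapse two peaks into one. However, the patient's remaining CD4+ cells resolve into two in the same tube, and the suspect cells match the positive peak. Spillover is also an implausible source of that signal, given the compensation controls and a population that differs from its neighbours by lacking two markers.

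At gating, reactive cells could be included, since some lack CD7 and CD26. A polyclonal reactive population would still bring its TRBC1-negative members with it, and at most 1% of this gate lies outside the positive peak. Small incidental clones also occur, but this population makes up 60% of lymphocytes and has a typical Sézary phenotype. Diagnosing the syndrome requires clinical findings and absolute counts, whereas the banking criterion is only that a clone is present.

Finally, freezing and thawing will cost some cells, but are unlikely to remove so dominant a population. The risk of spending one of the twelve places on a polyclonal sample is negligible. The sample can be banked as containing a clonal population, without further testing.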